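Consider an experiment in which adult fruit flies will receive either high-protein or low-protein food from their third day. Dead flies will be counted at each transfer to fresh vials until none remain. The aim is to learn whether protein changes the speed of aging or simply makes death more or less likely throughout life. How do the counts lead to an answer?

Deaths per fly-day at risk estimate hazard. Fitting ln h = a + bt to each diet and subtracting gives ln HR = Δa + Δb·t. Many baseline and slope pairs yield the same average benefit, so repeating the benefit does not confirm the pair.

In genetically diverse female mice, caloric restriction can give matching benefits but different pairs across differently maintained cohorts. For flies, that is something to test. Rear independent cohorts, start each on day three, and compare Δa and Δb directly. Report survival from the first cohort, and make an aging claim only for conditions where the pair recurs.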